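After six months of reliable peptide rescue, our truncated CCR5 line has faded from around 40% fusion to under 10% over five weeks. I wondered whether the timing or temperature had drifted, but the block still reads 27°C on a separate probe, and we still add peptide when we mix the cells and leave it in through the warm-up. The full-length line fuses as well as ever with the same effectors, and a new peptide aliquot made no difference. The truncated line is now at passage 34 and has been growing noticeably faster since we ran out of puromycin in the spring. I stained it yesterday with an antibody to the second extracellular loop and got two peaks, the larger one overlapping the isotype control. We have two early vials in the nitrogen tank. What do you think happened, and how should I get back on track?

Your line has most likely been overgrown by cells that lost or silenced the truncated CCR5 once puromycin was withdrawn. The second extracellular loop is retained in an N-terminal truncation, so the large negative peak means most cells no longer display the receptor. Faster growth fits that, and your checks largely clear the temperature, effectors and peptide.

I'd restart from frozen stock:

1. Get fresh puromycin and thaw one vial, keeping the other in reserve. Let the cells recover for 24 to 48 hours, then restore selection at the original dose. If that isn't recorded, run a kill curve on parental cells, typically over 0.5 to 5 µg/mL.

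2. After about a week, stain for CCR5 and CD4 alongside the full-length line, and test fusion with and without peptide. A single positive peak and rescue near 40% would confirm the diagnosis. Test for mycoplasma too.

3. Freeze at least ten vials as soon as the cells pass, then make a working bank from one of them.

Meanwhile, put a flask of the current cells into puromycin as a backup. Extensive death followed by outgrowth of positive cells means selection can recover the line. If the negatives survive, they have probably silenced the receptor while keeping resistance, or you have contamination with another resistant line. STR profiling will identify an unrelated line, though not a sister derivative.

If the early vials are also mixed or fail to recover, sort the positive population with your loop antibody, and rederive the line only if that fails. Aim for the original expression level, because peptide rescue is sensitive to receptor density.

From here on, maintain selection, leave it out of the assay itself, stain monthly, and thaw afresh every 10 to 15 passages. Flag the last five weeks of truncated-line results and repeat any that matter, checking earlier runs since the spring against their rescue controls. You should be running again in two to three weeks.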